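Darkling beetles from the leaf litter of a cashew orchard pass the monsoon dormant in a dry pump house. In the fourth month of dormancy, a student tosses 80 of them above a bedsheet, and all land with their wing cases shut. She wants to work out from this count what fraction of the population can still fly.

A beetle flies only if it is both able and motivated, so:

Expected fraction flying = fraction able × chance that an able beetle responds.

For tossed dormant beetles, that chance can be zero, making even capable populations look flightless. To raise it, use the wetness they still avoid and prevent walking away. Half cover an earthen tile with water, clear of its tray's walls, and place about 20 beetles on the wet top. Flight is now the way out. The fraction taking off is a minimum, because some capable beetles may stay.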